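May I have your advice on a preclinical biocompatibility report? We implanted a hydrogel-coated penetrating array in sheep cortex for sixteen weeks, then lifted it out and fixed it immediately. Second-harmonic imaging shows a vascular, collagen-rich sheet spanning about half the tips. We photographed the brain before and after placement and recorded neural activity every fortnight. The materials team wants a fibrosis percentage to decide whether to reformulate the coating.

Match the sheet's vessels to the photograph taken before placement. Mark the electrode grid on that photograph, trace the vessels as seen facing the tips, and mirror your tracing before overlaying it. If the branches coincide, the sheet contains the sheep's original pia. This approach is only thinly supported, so test your own match by sliding and rotating the overlay, which should spoil it.

This matters because pia can peel off with an array, and second-harmonic imaging shows its collagen too. A simple coverage percentage could blame the coating for normal tissue across half the device. Removing vessel pixels would still leave the intervening membrane.

For the matched electrodes, inspect recordings through week sixteen. Large late spikes suggest that the tips were in cortex and acquired the pia during extraction. Poor recordings leave penetration uncertain.

Add a nuclear stain to look for coexisting growth. Highly cellular collagen extending from the base along the shanks, without clear vessels, suggests fibrosis but does not prove it. Give the team separate pial, probably fibrotic, and unresolved counts, and check whether including unresolved electrodes changes their decision.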